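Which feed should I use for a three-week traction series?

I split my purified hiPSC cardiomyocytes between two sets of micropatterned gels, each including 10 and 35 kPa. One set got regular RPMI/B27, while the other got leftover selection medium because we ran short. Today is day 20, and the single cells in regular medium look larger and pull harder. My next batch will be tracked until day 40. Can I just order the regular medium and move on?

Picking today's winner could give you the worse medium for day 40. Glucose produces an early advantage in size and force, but those cells tend to lose strength and die earlier, most noticeably on stiff gels.

Assuming your selection medium is the lactate kind, make it your default for the entire run. The recipe is glucose-free RPMI 1640 plus glutamine, B27 with insulin and 4 mM sodium DL-lactate. Begin around day 12 and carry straight on after the four purification days, with no glucose break. When replating around day 17, add 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours. Change medium every other day.

Mark three times the cells you need on soft gels, and more on stiff ones. Revisit them under 1 Hz pacing on days 30 and 40. Show the fraction remaining beside the geometric mean of their individual fold changes from day 20.

Experience elsewhere is mixed, so keep your two current sets going to day 40. They will show whether the ranking reverses at either stiffness in your hands.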